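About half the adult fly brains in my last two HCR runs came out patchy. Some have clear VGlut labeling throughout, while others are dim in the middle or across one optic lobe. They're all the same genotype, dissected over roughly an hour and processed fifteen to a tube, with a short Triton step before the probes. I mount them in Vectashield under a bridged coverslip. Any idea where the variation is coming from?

My best bet is uneven reagent access, with brains sticking together or floating and the short Triton step leaving little margin. One dim optic lobe suggests a surface covered by a neighbor or an air sac, while a dim middle suggests incomplete penetration. Strip off the air sacs and large tracheae so that the brains sink, and use about five per tube. Permeabilize in 0.5% Triton for 30 minutes, then hybridize in at least 200 µL for 24 to 48 hours. Agitate gently and check that the brains separate at every exchange, especially in the viscous probe and hairpin buffers.

The next suspect is the hour of dissection. If brains go straight into fixative, the first gets an hour longer than the last and may be less permeable. If they wait in saline, the early ones may lose RNA. Dissect into cold Schneider's medium in batches of 10 to 15 minutes, and give each batch exactly 20 minutes in 4% PFA at room temperature.

Mounting could also contribute, since a tilted or poorly equilibrated brain looks dim in places. Soak them in Vectashield overnight at 4°C and mount them all the same way up.

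You can check this on your existing slides by flipping a few patchy brains and reimaging. If the dim region brightens when it is nearer the coverslip, the problem is optical. If it stays dim while DAPI, if you included it, is sharp there, the staining is responsible. Compare cell body regions, because the central neuropil normally contains little VGlut mRNA and can look empty at some depths.

On the next run, keep the dissection batches labeled and include one tube done the old way. Failures that track dissection order point to timing, while failures scattered through the old tube point to access. If the centers remain dim, add a graded methanol dehydration and an overnight stay at −20°C after fixation.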